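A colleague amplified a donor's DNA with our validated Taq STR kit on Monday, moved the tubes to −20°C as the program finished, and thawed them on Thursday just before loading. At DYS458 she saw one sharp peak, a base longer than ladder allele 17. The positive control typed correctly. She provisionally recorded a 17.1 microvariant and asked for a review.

A peak one base too long can be an artifact when product sits unquenched in a refrigerator or on a bench, where leftover Taq can add a second untemplated base after the usual A. Her tubes, however, were frozen from the end of cycling until loading, which prevents that addition over a three-day wait. Storage gives no reason to doubt her reading, and no stability experiment is needed. She should keep the provisional 17.1 call, confirm it as she would any off-ladder allele, and report it.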